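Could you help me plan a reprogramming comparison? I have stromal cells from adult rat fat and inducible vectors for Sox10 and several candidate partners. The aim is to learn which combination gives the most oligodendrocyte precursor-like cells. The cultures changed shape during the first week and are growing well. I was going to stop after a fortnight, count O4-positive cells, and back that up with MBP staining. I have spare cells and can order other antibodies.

A fortnight's O4 count would flatter incomplete combinations and could miss the ones that work. Sox10 alone drives growth and O4 expression in cells that never fully convert, while the earliest converts take three to four weeks. MBP would give false reassurance because, like MOG, CNPase and O1, it is detectable before treatment.

Base the comparison on myelin-associated glycoprotein (MAG) together with morphology. Although usually considered a late marker, MAG arrives early here, and your starting cells lack it.

First, use the spare cells for vector-only and Sox10-only controls in the same medium as the candidates. A marker expressed broadly in either cannot rank your combinations. Sustain transgene expression throughout, feeding with serum-free medium containing EGF, bFGF and PDGF-AA.

Next, take one set of plates at about week four and another at about week six. Fix for ten minutes in 4% paraformaldehyde, then label MAG and nuclei, with permeabilization if the antibody calls for it. You can still stain O4 in unpermeabilized sister wells for context.

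Photograph whole wells, as the first colonies will be scattered. Accept a cell only if its MAG signal exceeds the threshold from vector-only wells and it has a small body with branching processes. Your score is 100 × accepted cells / intact nuclei, judged against Sox10 alone. Give colony numbers and the share of Sox10-positive cells beside it, because faster growth can raise a score too.

Finally, test the leaders for connexins 29 and 47, endogenous Olig2 using untranslated-region primers, and wrapping of multiple axons in neuronal coculture. Look for myelin protein zero and periaxin to catch MAG-positive Schwann cells. Turn the transgenes off for two weeks, since even old cultures may revert.

Only one laboratory's observations underpin this plan, so let your controls confirm the marker pattern, and do not assume the cells will make compact myelin.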